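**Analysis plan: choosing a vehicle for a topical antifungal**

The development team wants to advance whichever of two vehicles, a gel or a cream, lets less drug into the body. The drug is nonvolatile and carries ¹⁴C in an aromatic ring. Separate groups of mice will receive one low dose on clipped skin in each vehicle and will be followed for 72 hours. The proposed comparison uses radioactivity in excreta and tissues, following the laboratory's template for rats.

The comparison will also include expired label. Omitting an elimination route understates absorption, and unequal losses could distort the ranking of the vehicles.

B6C3F1/N mice exhale a few percent of oral or intravenous ring-labelled dithiobisbenzanilide as CO₂, although it is nonvolatile and rats exhale almost none. At a low skin dose, trapped CO₂ can make up about a quarter of the label counted as absorbed, a figure resting on sparse, variable data. Exhalation of the antifungal's label is unknown, so it will be measured in both groups.

1. **Collect.** Fit steel mesh guards over the dose sites and house mice singly in glass metabolism chambers. Route the air through two isopropanol traps followed by two 1 N NaOH traps, all on wet ice.
2. **Sample.** Take traps and urine at 4, 8, 12, 24, 48 and 72 hours, rinsing the cages each time. Take feces daily. At termination, wash and excise the site and collect tissues, gut contents and remaining carcass.
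3. **Count.** Assay triplicate trap aliquots by liquid scintillation. Multiply the mean background-corrected activity per millilitre by trap volume, then sum over traps and intervals.
4. **Calculate.** For each mouse, percent absorbed = 100 × (excreta + expired label + tissues) / applied activity. Include rinses and gut contents with excreta, and exclude dose-site skin from tissues.
5. **Report.** Give dose-site skin, unabsorbed dose and total recovery separately. Show the trapped share as well, since any label released by impurities or breakdown on the skin would inflate absorption.
6. **Compare.** Estimate the difference between the group means, with its 95% confidence interval.

The team will advance the vehicle with lower absorption, expired label included, and will report no demonstrated advantage if the interval spans zero.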